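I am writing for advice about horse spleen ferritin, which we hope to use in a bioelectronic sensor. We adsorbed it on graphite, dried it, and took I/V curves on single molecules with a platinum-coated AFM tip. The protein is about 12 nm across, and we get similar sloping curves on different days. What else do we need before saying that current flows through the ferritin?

You need evidence that an insulator of the same height would look different. Tip–substrate leakage can give reproducible slopes across gaps approaching 20 nm, although tunnelling covers only one or two. Other groups' results are inconsistent, and some see little current beyond a few nanometres, so your own controls must decide.

First, calculate each gap by subtracting the graphite's z position from the tip's position in contact. A dried protein under load may stand well below 12 nm.

Next, place vaterite and gold particles on graphite, with heights bracketing those gaps and extending past 20 nm. Vacuum-dry them overnight alongside the ferritin, and measure everything in dry gas without changing tip type or settings.

Then plot the slope near zero bias against gap. Mark the height from which vaterite gives only noise while gold still conducts well, and interpret ferritin above that mark alone.

If every molecule lies beneath it, write that you detected current but could not distinguish it from leakage. A thicker, continuous ferritin film could add support, though it would not prove single-molecule conduction. Avoid loose clumps, whose bad contacts can hide current.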